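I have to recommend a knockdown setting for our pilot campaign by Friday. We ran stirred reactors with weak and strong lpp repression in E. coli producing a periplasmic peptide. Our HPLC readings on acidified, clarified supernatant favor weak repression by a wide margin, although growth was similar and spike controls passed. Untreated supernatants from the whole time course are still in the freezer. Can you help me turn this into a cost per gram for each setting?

Dividing run cost by HPLC-derived mass could wrongly eliminate strong repression, where acid extraction can miss nearly everything. Outer membrane vesicles probably enclose the product, which free spikes cannot reveal.

First heat both sets of untreated supernatants in SDS buffer and quantify them on Coomassie-stained Tricine gels against purified standards, within the linear range. Band micrograms divided by original supernatant microliters gives g/L. Use HPLC only where it matches across the time course.

Then divide cost by titer times supernatant volume times purification yield. Measure that yield, because enclosed peptide may not be recoverable.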